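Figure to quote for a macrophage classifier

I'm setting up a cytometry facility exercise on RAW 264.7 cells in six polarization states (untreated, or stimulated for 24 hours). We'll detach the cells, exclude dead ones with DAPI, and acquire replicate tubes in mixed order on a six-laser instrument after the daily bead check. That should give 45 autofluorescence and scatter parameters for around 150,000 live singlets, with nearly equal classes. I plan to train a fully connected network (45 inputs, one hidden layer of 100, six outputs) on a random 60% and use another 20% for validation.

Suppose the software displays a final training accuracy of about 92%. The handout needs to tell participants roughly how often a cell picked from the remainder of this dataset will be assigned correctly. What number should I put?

The displayed 92% comes from cells the network has already seen, so the question is how much of it is memorization. The network has 45 × 100 + 100 parameters in its first layer and 100 × 6 + 6 in its second, about 5,200 altogether. Training uses about 90,000 cells, or 15,000 per class, which gives roughly 17 examples per parameter.

For the true accuracy to be as low as 85%, the network would have to fit about 6,300 training cells correctly through their individual noise, while also learning the real class boundaries. That is more cells than it has parameters, and ordinary training of such a small network is very unlikely to achieve it. Autofluorescence channels are also strongly correlated, leaving fewer independent directions in which to fit noise. A rough expectation for the gap is a fraction of a point to two points. Sampling error on 30,000 test cells is only about 0.16 points, and nearly equal classes mean that no majority class is inflating the score.

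Tube or day effects could also help the classifier, but bead checks and mixed acquisition order limit instrument drift. Moreover, the remaining cells are a random draw from the same tubes, so any such features will be equally present in them. They would matter for a claim about new cultures, which the handout is not making.

The training figure should therefore carry over almost intact, with held-out accuracy of roughly 90–92%. The handout can say that a cell from the remainder of this dataset will be assigned correctly about 91% of the time, or about nine times in ten, against one in six by guessing. The untouched 20% will supply the exact figure once the exercise has been run.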